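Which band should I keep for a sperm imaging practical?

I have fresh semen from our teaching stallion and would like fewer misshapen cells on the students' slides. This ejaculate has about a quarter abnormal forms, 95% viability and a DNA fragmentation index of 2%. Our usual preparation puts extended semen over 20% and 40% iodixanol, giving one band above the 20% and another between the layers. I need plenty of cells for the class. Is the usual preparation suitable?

Keep the band at the 20%/40% interface, after first drawing off the upper band so that you do not carry it along. Many malformed sperm are light enough to stay above 20% iodixanol, while normal ones pass through and stop on the 40%.

That interface causes trouble when semen contains a substantial share of dead or DNA-fragmented sperm. Those also float on 40%, and separating them from intact cells takes a 30% layer. With 95% viability and 2% fragmentation, your sample has almost nothing for that layer to remove, so your usual preparation suits the job.

Place 2 ml of 20% over 2 ml of 40%, add the extended semen, and spin at 1,000 × g for 20 minutes at room temperature. Count the collected cells and compare a smear with one from the raw semen, since some abnormal forms will get through. If the students will watch live sperm, check motility and viability too, as these can drop during processing.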